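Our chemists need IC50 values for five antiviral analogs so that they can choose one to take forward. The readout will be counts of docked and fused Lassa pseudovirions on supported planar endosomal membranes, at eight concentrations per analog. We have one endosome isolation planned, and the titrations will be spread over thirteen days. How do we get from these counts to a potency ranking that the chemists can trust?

The usual plan would be to freeze identical aliquots and thaw one per titration, but this can erase the signal being titrated. Frozen endosomes can yield malformed membranes with normal docking and essentially no fusion.

To see what follows, write the efficiency at concentration c on day t as E(c,t) = fused / docked = M(t) × S(c). Here M is the efficiency without drug, and S is the fraction of fusion that the drug spares. Potency lies entirely in S. If freezing takes M close to zero, every dose looks alike, and no normalization can recover an IC50.

So store the endosomes at 4 °C, where M should retain roughly three-quarters of its value for two weeks. That estimate is thinly supported, so confirm a smooth membrane and measure vehicle fusion each day.

Assuming that aging affects all doses equally, S(c) = E(c,t) / E(0,t). Dividing by the first day's control instead would flatter the analogs tested last. Fit S(c) = 1 / [1 + (c / IC50)^h], where h is the Hill slope, rank the analogs, and confirm the leader on a new isolation.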